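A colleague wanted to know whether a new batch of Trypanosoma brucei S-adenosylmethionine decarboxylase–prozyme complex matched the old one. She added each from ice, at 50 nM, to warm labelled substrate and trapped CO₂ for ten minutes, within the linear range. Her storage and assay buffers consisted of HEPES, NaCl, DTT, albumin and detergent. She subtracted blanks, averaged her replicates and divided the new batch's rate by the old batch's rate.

Her comparison is sound. Starting with enzyme straight from ice is a concern when measuring putrescine stimulation, which appears to build slowly in this enzyme and calls for about two hours at 37°C beforehand in both arms. Her buffers contain no putrescine, however, and the complex is already assembled, so there is no activation to wait for. She is measuring basal activity, which that incubation reportedly leaves unchanged. She should keep her usual procedure and report the ratio of blank-corrected rates, with its uncertainty from the replicates.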